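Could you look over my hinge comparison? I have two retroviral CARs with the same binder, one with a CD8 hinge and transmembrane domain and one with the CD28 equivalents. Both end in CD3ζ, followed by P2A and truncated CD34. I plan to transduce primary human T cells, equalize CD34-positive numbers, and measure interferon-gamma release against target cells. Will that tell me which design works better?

It can, once you have seen the CAR protein from each vector. CD34 staining only establishes transduction. In this system, one peptide-binder CAR with a CD8 hinge is poorly expressed when linked to P2A-CD34, although the cells stain well. It works without the cassette, and its CD28 counterpart works either way. Equalizing CD34 makes that expression failure look like a hinge effect. How often other constructs behave this way isn't established.

Run a western blot before the co-culture:

1. Take cultures carrying your exact marker-linked vectors, at similar CD34-positive fractions, plus untransduced cells.
2. Lyse five million cells from each and load equal protein side by side.
3. Probe with 0.2 µg/mL anti-CD3ζ, with GAPDH as the loading control.
4. Compare the CAR bands, which run above the cells' own CD3ζ. They represent total receptor and do not establish surface display.

If the bands are comparable, normalize on CD34 as planned. If one is missing or much weaker, do not count that culture's response against its hinge. Compare both designs without the marker cassette.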